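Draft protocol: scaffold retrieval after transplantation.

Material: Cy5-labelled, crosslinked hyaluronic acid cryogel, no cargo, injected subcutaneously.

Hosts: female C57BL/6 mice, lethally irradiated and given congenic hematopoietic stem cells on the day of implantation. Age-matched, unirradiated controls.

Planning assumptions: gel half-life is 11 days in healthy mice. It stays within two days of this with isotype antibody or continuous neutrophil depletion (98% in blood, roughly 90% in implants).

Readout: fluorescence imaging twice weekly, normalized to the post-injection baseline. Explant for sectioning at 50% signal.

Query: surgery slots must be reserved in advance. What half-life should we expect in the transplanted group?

What removes this gel? Crosslinked hyaluronic acid generally hydrolyses slowly on its own. An 11 day half-life points to enzymes and oxidants, probably from infiltrating neutrophils and macrophages.

Does the depletion result show that those cells are dispensable? I don't think so. The implant figure is the relevant one, and it leaves a tenth of a large infiltrate in place. Monocytes and macrophages remain too, and the marrow keeps supplying cells. A tenfold neutrophil cut changed the half-life by under 20%. So either a few neutrophils suffice or other phagocytes cover for them.

Is lethal irradiation comparable? No, it stops production of both lineages. Circulating neutrophils and inflammatory monocytes last about a day or less, and marrow reserves run out within days. Resident skin macrophages survive, but a new gel starts empty and depends mostly on recruited cells. Could radiation damage speed things up instead? A dose near 10 Gy is far too small to break down much polymer, and the resulting inflammation has few cells to recruit.

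How long does the shortage last? Purified stem cells usually need two to three weeks to restore useful myeloid output. That exceeds the whole normal half-life. I'd expect a small early drop, then a near plateau, then decay at roughly the usual rate. Adding 11 days to a lag of 14 to 21 days gives 25 to 32 days.

I'd therefore plan for 50% signal at about 30 days in transplanted mice. I'm fairly confident of a substantial delay, but less sure of its length, which depends on graft dose and purity. Book the controls near day 11 and reserve transplant slots across days 25 to 35. Use the first sustained fall on imaging to confirm which slot to keep.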